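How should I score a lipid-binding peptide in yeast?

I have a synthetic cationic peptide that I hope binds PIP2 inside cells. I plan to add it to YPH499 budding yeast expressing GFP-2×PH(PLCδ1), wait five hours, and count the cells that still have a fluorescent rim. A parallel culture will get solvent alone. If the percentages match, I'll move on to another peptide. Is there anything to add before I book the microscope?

Best answer: Normal yeast can keep that rim in the presence of a known PIP2 binder. In your background, five hours of 5 mg/mL neomycin does not visibly displace this probe, although it reduces labeling when PIP2 is partly depleted. Whether peptides behave similarly is unsettled, but your plan risks discarding an active one. The essential addition is a strain with lowered PIP2.

1. Coexpress the probe with galactose-inducible myristoylated PI3K p110α, which converts PIP2 to PIP3. Build a matching strain with kinase-dead p110α.
2. Grow both in raffinose. Split each culture among solvent, peptide and 5 mg/mL neomycin, your positive control.
3. Induce with 2% galactose for five hours with the treatments present.
4. Add propidium iodide. Score the percentage of membrane-labeled cells twice, including and then excluding the stained, dead ones.
5. Compare each treatment with solvent in the same strain, since active p110α lowers labeling on its own.

If the peptide reduces labeling in live kinase-dead cells, it needs no sensitization. If only live cells with the active kinase respond, keep working in that strain. If only neomycin works, confirm that the peptide allows p110α induction, then report no detectable displacement. If neomycin fails too, check induction and lysis. A drop that disappears when you exclude dead cells points to lysis.

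A drop that persists in live cells still cannot separate PIP2 binding from membrane disturbance. Even for neomycin, the explanation is open. The probe might outcompete it in normal cells, or little drug might reach the lipid, with depleted cells simply being leakier or more fragile.

Keep the peptide until you have tested both strains. If only the depleted one responds, write "consistent with reduced PIP2 availability" and run binding and lipid assays before claiming sequestration.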